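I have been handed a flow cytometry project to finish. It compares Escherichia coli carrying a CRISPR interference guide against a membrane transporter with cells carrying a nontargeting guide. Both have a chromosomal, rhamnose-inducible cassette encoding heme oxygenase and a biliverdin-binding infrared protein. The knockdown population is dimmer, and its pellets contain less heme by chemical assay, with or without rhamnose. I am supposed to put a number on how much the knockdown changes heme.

This fluorescence is produced by destroying heme, so the cassette can alter the quantity I am measuring. The pellets grown without rhamnose carry it too, and leaky expression could affect knockdown and control unequally. I therefore do not yet know even the sign of the knockdown's own effect.

Above all, I need both guides in the parent without the cassette. I will grow that pair beside the induced and uninduced pairs, keeping medium, heme supply, and harvest time alike. For each pair I will measure heme chemically, normalize to biomass, and take R = knockdown / control. The cassette-free R is the number requested.

To test dependence on the cassette, I will estimate log(R with cassette) − log(R without), using independent cultures for the confidence interval. I will also blot uninduced cells for oxygenase, and require the cassette-free result to agree between hemochrome and porphyrin fluorescence with unheated blanks subtracted.

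Evidence for outright reversal is thin, and the deficit may well survive. Until I check, my summary will say "lower in cassette-carrying cells."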